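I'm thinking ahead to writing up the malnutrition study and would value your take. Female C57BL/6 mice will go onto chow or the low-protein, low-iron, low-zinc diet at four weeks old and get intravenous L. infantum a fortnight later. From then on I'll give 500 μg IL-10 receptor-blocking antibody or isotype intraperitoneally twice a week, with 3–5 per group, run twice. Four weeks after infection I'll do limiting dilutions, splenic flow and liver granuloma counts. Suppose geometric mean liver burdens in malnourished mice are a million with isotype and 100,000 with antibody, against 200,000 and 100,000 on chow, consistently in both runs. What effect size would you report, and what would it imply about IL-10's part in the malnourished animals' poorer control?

I'd report that blockade lowers liver burden tenfold in malnourished mice and twofold on chow, so its effect is five times greater under malnutrition. That interaction, about 0.7 log10, is the headline, and it implies that IL-10 signalling accounts for much of their poorer control.

Looking at it the other way, malnutrition raises burden fivefold with isotype, and that gap disappears with antibody. I'd fit log burdens with diet, antibody and their interaction, include run as a block, and give the interaction's confidence interval. With six to ten mice per group overall, it may be fairly wide, so I wouldn't claim that IL-10 explains exactly all of the deficit.

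Could four weeks of systemic blockade just be stirring up general inflammation? It may well raise inflammatory tone, but releasing macrophages and T cells from IL-10 restraint is the very mechanism you're testing. The isotype covers the antibody load and injections, and the chow mice get the same blockade, so a general boost to killing would lower both burdens and leave the gap. An unrelated effect would have to favour malnourished mice selectively and happen to erase their disadvantage, and nothing here suggests that.

Your flow and granuloma counts can then help describe how control recovers, for instance through more IFN-γ-producing T cells. I'd write that the excess liver burden in malnourished mice is largely dependent on IL-10 receptor signalling.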